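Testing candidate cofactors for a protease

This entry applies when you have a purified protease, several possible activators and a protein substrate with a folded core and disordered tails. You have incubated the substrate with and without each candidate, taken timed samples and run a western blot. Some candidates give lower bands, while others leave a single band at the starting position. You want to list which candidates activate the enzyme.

1. Mark unchanged bands as inconclusive. A cofactor may promote only a short terminal clip, leaving a protein that migrates and binds antibody much like the original.
2. Put one dye at the tip of the preferentially cut tail, so that even clipping removes full-length fluorescence. If unsure, label each end separately.
3. Remove free dye, because it can hide small peptides.
4. Repeat the reactions and scan an entire Tris-Tricine gel with its front retained, since released peptides run far ahead.
5. Count any product accumulating above no-cofactor and no-enzyme controls, because even the smallest indicates activation.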